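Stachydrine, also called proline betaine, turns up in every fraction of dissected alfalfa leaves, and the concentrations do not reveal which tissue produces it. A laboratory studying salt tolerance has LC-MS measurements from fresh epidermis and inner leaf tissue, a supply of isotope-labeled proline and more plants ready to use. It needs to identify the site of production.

Feed the labeled proline to whole detached leaves through their petioles, and separate the tissues only when you harvest. Bathing separated layers in label may seem cleaner, but a producer that cannot retain its product will look inactive. Lupin epidermis loses almost its entire alkaloid pool within hours in medium. Collecting the medium may not help if cells die or metabolize the product. Alfalfa may behave differently, so compare unlabeled stachydrine before and after incubation before trusting any isolated layer.

1. Run a pilot to confirm that label reaches stachydrine. Continuous feeding at 5 mM in water, under normal growth conditions, is a starting point borrowed from lupin. Give control leaves unlabeled proline.
2. Take at least three leaves per time, starting with 0, 6, 10, 18 and 24 hours. Extend the series if incorporation is faint, but preserve the earliest detectable stage, before the product spreads.
3. Strip the lower epidermis at each harvest and drop the strip and remainder into separate tubes in liquid nitrogen. Use laser microdissection or imaging if clean strips are unobtainable.
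4. Prepare a mesophyll sample, because the remainder includes upper epidermis. Mount a portion upper side down on a slide, freeze it over dry ice and scrape the exposed layer, which will include some veins.
5. Quantify labeled proline and both forms of stachydrine, correcting for sample mass and an internal standard.
6. At each time, compare the amount of labeled stachydrine and its percentage, 100 × labeled / (labeled + unlabeled). Favor the tissue that rises first in both, remembering that large stores dilute the percentage.
7. Examine precursor delivery. A lead is more convincing when that tissue has no more labeled proline than its neighbors.
8. Seek separate evidence from early mass spectrometry images or, where pathway genes are known, their expression in fresh tissues. Feeding results alone cannot rule out swift import.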